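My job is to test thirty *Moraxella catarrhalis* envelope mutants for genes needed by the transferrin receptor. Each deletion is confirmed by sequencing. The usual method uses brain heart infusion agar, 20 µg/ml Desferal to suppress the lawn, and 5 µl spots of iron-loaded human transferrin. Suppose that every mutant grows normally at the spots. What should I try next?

I might wonder whether the genes were really gone, but sequencing settles that.

More troubling is that I would be disabling single parts and watching only for overall failure. If the conditions admit a second mechanism, even an indispensable part of the first looks idle. Nerves lacking two ion channels release no peptide in response to moderate lidocaine, yet release it at a high dose, which recruits another route.

On my plates, that other route is probably uptake of iron shed by transferrin. I could discard real hits and waste months making more mutants.

The next step is to retest these thirty under calibrated conditions. Suppressing the lawn is insufficient, since at 20 µg/ml even the strain without the receptor TbpA grows normally. I will titrate Desferal from 10 to 50 µg/ml against that strain and wild type, then rescreen where only wild type grows, probably at 30 and 50. I need both concentrations: a mutant that fails only at 50 may lack an accessory factor, like the transporter CopB, while one that fails at both deserves complementation as a receptor-pathway candidate.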